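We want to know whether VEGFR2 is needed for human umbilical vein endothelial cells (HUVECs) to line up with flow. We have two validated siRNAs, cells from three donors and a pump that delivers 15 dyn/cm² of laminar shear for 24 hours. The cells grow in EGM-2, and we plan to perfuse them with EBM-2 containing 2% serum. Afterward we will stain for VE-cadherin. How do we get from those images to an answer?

Most people would subtract control alignment from knockdown alignment and read zero as "dispensable." But cell shape arises from shear acting on cells in a particular medium, so that difference is conditional:

D(medium) = knockdown response − control response.

For VEGFR2, expect D near zero in EBM-2 with 2% serum and negative in M199, for both alignment and elongation. M199 exposes the requirement with or without growth supplements. Shear phosphorylates VEGFR2 even in EBM-2, so activation cannot tell you D. You therefore need both differences and their contrast:

Interaction = D(M199) − D(EBM-2).

This isolates the basal medium only if serum, shear and donor match, which dictates the design.

1. Seed control and knockdown cells on fibronectin at 100,000 cells/cm² and grow them for 48 hours in EGM-2.
2. Include Tie-2 knockdown, which impairs both responses in either medium and shows that a defect is detectable. Watch for slight detachment in low-serum M199.
3. Four hours before flow, switch to M199 or EBM-2, each with 2% serum and antibiotics.
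4. Apply 15 dyn/cm² for 24 hours.
5. Fit ellipses to over 500 VE-cadherin outlines across at least five fields per channel. Summarize elongation (major axis/minor axis) and separate parallel and perpendicular fractions per channel.
6. Fit response = donor + medium + knockdown + medium × knockdown. Test the interaction, and size further experiments from the estimated effects.

If a treatment might shift shear sensitivity, add 5 and 30 dyn/cm². In EBM-2, alignment goes from weak to parallel to perpendicular as shear rises, and extra Tie-2 activity helps parallel alignment at 5 but hurts it at 15. A negative effect can thus mean excessive signaling.

The medium effect rests on limited evidence and has no known mechanism. It is not established for complete EGM-2, other endothelia, disturbed flow or living vessels, and adding VEGF to EBM-2 may not restore the requirement.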